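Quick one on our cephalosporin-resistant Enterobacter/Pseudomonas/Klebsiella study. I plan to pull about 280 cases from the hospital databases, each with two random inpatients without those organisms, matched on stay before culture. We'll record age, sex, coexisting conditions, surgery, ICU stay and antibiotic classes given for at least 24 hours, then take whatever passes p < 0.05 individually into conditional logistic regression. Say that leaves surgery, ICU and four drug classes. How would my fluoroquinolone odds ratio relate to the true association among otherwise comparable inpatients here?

The main thing to weigh is that coexisting conditions drop out of your model, although sicker patients may both receive different antibiotics and acquire resistant organisms more often. To distort the fluoroquinolone estimate much, a condition must be substantially related to both. You did measure these conditions, and with 280 cases and 560 controls, a common one would usually reach significance at an odds ratio of roughly 1.4 or more. Even if one at that level were 20 percentage points commoner among fluoroquinolone recipients, it would shift your estimate by only about 7%. Rare conditions can escape the screen with larger effects, but involve few patients. Several could add up, although matching on stay and adjusting for ICU and surgery already absorb part of that illness burden.

Control selection could also matter, because using patients with susceptible isolates can exaggerate antibiotic effects. Your random inpatients represent the population that produced the cases, so you avoid that, provided you count exposure only up to the matched day. Finally, significance screening tends to inflate borderline effects, but has little influence on a clear association.

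Assuming fluoroquinolones are among the four retained classes, your odds ratio should reasonably approximate the true adjusted association with isolation of these resistant organisms, in both direction and rough size. Omitting coexisting conditions will probably move it much less than the width of its confidence interval. You can confirm that by adding them back and checking that the estimate changes by less than about 10%.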